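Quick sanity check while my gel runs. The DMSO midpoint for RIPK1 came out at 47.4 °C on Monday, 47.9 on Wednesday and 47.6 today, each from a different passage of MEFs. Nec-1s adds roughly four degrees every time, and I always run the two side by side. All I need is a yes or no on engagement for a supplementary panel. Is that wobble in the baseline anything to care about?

No, that wobble is nothing to care about. A spread of 0.5 °C across days and passages is very good reproducibility for a cellular thermal shift. Your Nec-1s effect is about eight times that range, appears every time, and is measured against a side-by-side control that cancels day-to-day drift. That's a yes on engagement.

For the panel, plot the DMSO and Nec-1s melting curves as the mean and SD of the three experiments, each normalized to its own lowest temperature, with one representative blot. Calculate the shift within each day and give its mean and SD in the legend, along with the Nec-1s concentration, treatment time and heating conditions. Three passages on separate days are reasonable independent replicates, so you don't need another run.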